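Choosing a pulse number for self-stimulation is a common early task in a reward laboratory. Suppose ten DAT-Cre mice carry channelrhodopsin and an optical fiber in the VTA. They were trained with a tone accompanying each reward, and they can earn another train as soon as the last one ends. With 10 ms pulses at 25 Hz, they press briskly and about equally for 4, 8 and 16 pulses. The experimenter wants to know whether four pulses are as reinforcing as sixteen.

Equal rates under continuous access may only show how fast a mouse can work a lever. Matching availability with a delay just long enough to fit the longest train can leave that ceiling intact. Instead, make the animal wait about 1 s after each train ends. Sixteen pulses can sustain pressing across this gap, while eight give intermediate rates and four fall to the floor.

First confirm stable responding, then remove the tone, which can support pressing itself. Give one train length per session in five 10-minute blocks, with lockouts of 0, 1, 3, 10 and 0 s. A rebound in the closing block argues against fatigue. Record presses during trains and during lockouts as separate, unrewarded events.

Analyze the last five minutes of each block, when rates have adjusted. Use presses, since the schedule caps trains earned. Take square roots and test the train length by lockout interaction within subjects.

Next, check availability. A train lasts D = (pulses − 1)/frequency + pulse width, here 0.13, 0.29 or 0.61 s. Five minutes allows about 300/(D + lockout) trains, or roughly 265, 233 and 186 at 1 s. The shortest train is the most available, so lack of opportunity cannot explain weak pressing for it. Verify also that longer trains still lead when presses during stimulation are omitted.

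Treat 1 s as a starting value, because the evidence is thin and laboratories disagree. Waits of 3 s or more can suppress mice at all these train lengths, yet gradually trained rats can tolerate 20 s intervals. In your pilot, extend the wait slightly if all rates stay high, and reduce it if all approach extinction.

Moderate press requirements also deserve a pilot. Fifteen presses per train can collapse responding in mice, but random ratios of 5–10 can separate frequencies in rats. Whether they separate durations needs checking.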